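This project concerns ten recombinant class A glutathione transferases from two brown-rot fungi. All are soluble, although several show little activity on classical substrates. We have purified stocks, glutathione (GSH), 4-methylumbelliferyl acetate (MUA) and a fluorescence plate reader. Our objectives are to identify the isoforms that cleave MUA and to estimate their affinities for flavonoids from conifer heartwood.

**Primary decision.** An isoform will be classified as active when its initial slope clearly exceeds the corresponding enzyme-free blank either without GSH or with 5 mM GSH. Requiring GSH dependence would undercount the panel, because this class can cleave MUA on its own, and GSH may either enhance that reaction or render it undetectable. Suppressed isoforms will remain strong candidates for binding work, whatever their classical activity.

**Acquisition.** Wells will hold 2 µM protein and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. This loading is needed because GSH-free reactions may yield only a few micromolar product per hour. Blanks will be specific to each condition, as GSH cleaves MUA chemically. Emission at 460 nm will be logged at one-minute intervals for an hour, with excitation at 355 nm.

**Validation.** We will require an inactive mock purification and product in molar excess over enzyme. Apparent suppression will prompt a GSH titration, to establish whether activity declines or is merely obscured by background.

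**Kinetics.** We will estimate kcat and Km separately in each condition from 10–800 µM MUA. Equal rates at one concentration could conceal increases in both constants.

**Affinity.** Inhibition assays will contain no GSH. MUA (S) will range up to 500 µM and flavonoid (I) up to 10 mM, where soluble. Product standards spiked with flavonoid will reveal quenching. We will obtain Ki after comparing two fits:

- The competitive fit is v = Vmax·S/[Km(1 + I/Ki) + S].
- The noncompetitive fit is v = Vmax·S/[(1 + I/Ki)(Km + S)].

**Contingency and limits.** Overlap of the MUA and GSH sites is a kinetic inference with narrow species coverage. Where GSH does not compete, MUA may report on a different site, and we will attempt 8-anilino-1-naphthalenesulfonate displacement (3 µM protein, excitation 385 nm, emission 475 nm), after verifying displacement by GSH. Isoforms unsuited to both probes will be reported as having undetermined affinity.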